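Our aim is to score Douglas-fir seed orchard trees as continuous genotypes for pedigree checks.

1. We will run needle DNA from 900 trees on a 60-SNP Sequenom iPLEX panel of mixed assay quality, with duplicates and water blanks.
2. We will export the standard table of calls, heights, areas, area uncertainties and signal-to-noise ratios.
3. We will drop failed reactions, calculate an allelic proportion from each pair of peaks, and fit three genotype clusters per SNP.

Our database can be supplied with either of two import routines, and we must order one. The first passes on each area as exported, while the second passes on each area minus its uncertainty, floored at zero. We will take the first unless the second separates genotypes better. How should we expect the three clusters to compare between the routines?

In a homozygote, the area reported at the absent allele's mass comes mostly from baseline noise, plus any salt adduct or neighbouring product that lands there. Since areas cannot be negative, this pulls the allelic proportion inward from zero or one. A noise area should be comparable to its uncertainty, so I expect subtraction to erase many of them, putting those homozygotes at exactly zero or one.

The question is whether the variation being erased says anything about genotype. Mostly it should not, since it reflects how much noise happened to sit beside a stronger or weaker true peak. Across 900 needle extracts, that is likely to give each homozygote cluster an inward tail, just where it could be confused with heterozygotes.

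Do heterozygotes pay an equal price? Taking the same amount from two equal peaks leaves their proportion at one half. With an uncertainty of one unit, even areas of 6 and 4 move only from 0.60 to 0.625, while an equally strong homozygote with 9 and 1 moves from 0.90 to one. The gap widens, although a substantial adduct peak would survive and still spoil its assay.

I would order the second routine, expecting tighter homozygote clusters nearer the ends and heterozygotes in much the same place. I would put a lower bound on the fitted variances, and inspect discordant duplicates in case a faint real allele has been removed.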